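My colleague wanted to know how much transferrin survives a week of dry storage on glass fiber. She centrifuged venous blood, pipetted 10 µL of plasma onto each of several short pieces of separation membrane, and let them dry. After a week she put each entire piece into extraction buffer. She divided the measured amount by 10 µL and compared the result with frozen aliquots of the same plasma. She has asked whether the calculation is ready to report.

Her calculation is appropriate. Position on a glass-fiber strip matters when whole blood separates along it and only part of the plasma zone is analyzed. In that case, the band next to the red cells yields disproportionately much protein, and converting its area to a volume overstates the concentration.

Here the cells were removed in a centrifuge, and a known volume of plasma was extracted in its entirety. There is no red-cell boundary, and area never enters the calculation. However the protein spread while drying, all of the membrane holding it went into the tube. Trimming off 5 mm would simply throw away part of the measured sample.

She should proceed with concentration = amount recovered / 10 µL, and percent recovery = 100 × dried-sample concentration / frozen-aliquot concentration. She should report the mean and the variation among replicate pieces. That figure reflects drying, storage and extraction together. If she later wants to isolate the effect of the week in storage, she can compare against pieces extracted as soon as they are dry.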